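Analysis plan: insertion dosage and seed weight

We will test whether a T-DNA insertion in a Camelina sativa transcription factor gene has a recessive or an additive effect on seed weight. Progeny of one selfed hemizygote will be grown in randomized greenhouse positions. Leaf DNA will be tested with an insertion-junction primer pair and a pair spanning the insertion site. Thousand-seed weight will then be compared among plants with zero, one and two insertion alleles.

Two bands will not automatically be entered as one insertion allele. At one T-DNA site in this hexaploid, homozygotes give a band of wild-type size from a related locus, thought to be a homeolog. Some other sites genotype normally. Here, such an error would put homozygotes in the one-allele group and could make a recessive effect appear to act in hemizygotes. Genotypes will therefore be settled before weights are examined.

1. We will genotype at least 12 carriers. If about a third lack the flanking band, the assay is revealing homozygotes and the gel calls will stand. If few or none do, we will continue below, since counts cannot separate concealed homozygotes from absent ones.

2. We will sequence the flanking and junction products from every two-band plant, at two reads per plant, and one wild-type flanking product. No plant will stand in for another. Primers that go off target in homozygotes still read correctly in hemizygotes, so earlier sequence validation does not replace this step.

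3. Each flanking read will be aligned with the genomic segment of the junction read, across positions that differ among related copies. A match will support one insertion allele. Consistent mismatches will identify an off-target product and, if the wild type matches, a probable homozygote.

4. Off-target products will trigger a primer redesign with both a wider interval and additional 3' mismatches to the homeologs. Carriers that then lose the flanking band will be assigned two alleles, on condition that the wild type and on-target siblings still amplify.

5. If all carriers read on target, we will suspect an abnormal insertion and repeat the experiment with another. We will not report lethality, since a lethal deletion or rearrangement has not been tested as the explanation for that pattern.

We will fit the recessive and additive models using only the genotypes resolved by these rules.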